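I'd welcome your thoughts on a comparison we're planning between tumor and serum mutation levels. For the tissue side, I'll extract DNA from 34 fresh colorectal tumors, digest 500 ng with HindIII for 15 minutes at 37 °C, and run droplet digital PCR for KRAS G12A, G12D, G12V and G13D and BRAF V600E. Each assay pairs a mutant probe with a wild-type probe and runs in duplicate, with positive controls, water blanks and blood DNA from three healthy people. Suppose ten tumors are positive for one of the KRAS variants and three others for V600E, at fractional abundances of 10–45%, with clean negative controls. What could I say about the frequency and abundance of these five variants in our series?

Let's draw what happens in a droplet containing a KRAS variant we haven't targeted, such as G12C or G12S. Both probes may bind poorly, so the droplet looks empty or dim, while the remaining normal alleles make the tumor look wild type. That could well happen in a few of our 34 tumors. But those tumors really are negative for our five variants, so our count is unaffected. To distort a positive tumor's abundance, a second codon 12 or 13 mutation would have to occupy a substantial share of its alleles, which is uncommon.

Next, could a mutant probe recognize a neighboring variant? Some cross-reaction is possible, but it usually produces a displaced, weaker cluster. We can compare each cluster with its positive control, particularly if one tumor lights up two assays. Ordinary false-positive droplets are far too rare to produce 10–45% abundance with clean negatives, and fresh tissue avoids formalin damage.

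Then we should consider the denominator. Stromal and immune cells contribute wild-type DNA, so a clonal heterozygous mutation in a sample that is 20–90% tumor would give about 10–45%. Our range therefore needs no special explanation, although purity and copy number prevent us from reading it as the proportion of cancer cells carrying the mutation.

We can report that 13 of 34 tumors (38%, with a 95% interval of roughly 22–56%) carry one of the five variants. Ten (29%) have a targeted KRAS variant and three (9%) have BRAF V600E, with no overlap, which is a credible colorectal pattern. Mutant alleles make up 10–45% of the measured copies at the relevant locus in the sampled tissue. We should describe the other 21 as negative for these five variants, and the 13 positives give us a sound basis for the serum comparison.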